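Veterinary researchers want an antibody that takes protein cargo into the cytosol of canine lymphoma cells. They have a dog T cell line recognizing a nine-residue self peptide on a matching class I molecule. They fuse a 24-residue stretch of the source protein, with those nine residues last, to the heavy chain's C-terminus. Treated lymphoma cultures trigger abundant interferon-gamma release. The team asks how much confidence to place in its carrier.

**Question 1. Could a carrier that never reaches the cytosol produce this result?**

Yes. With its C-terminal anchor already exposed, the fused epitope may settle into class I molecules on the outside of the cell. T cells can respond either way, so the result says little about delivery yet.

**Question 2. Would you add zero, three, or fifteen native residues after the epitope?**

Add fifteen. Zero leaves the surface route open. Three should close it, but the proteasome may fail to remove so short a piece, making a good carrier look useless. Aim for at least seven, preferably 13–16, and retain the upstream flank. Recognition should then require a cut made in the cytosol.

**Question 3. Can those lengths be trusted in dogs?**

They are only starting points, drawn from one human HLA epitope. Try several tails at 0.2–1 µM. Choose the strongest that activates T cells after targets spend 18 hours with it at 37 °C, but not after 3 hours at 4 °C. Then confirm that disabling the carrier's escape function returns the response to background.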